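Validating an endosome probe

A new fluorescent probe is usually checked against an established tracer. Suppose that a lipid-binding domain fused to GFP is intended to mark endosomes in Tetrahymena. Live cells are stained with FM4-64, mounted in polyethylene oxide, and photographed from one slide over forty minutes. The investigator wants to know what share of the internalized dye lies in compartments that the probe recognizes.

The forty minutes in polyethylene oxide deserve attention. With time under a coverslip, particularly in this medium, Tetrahymena can form apparent multivesicular phagosomes that accumulate FM4-64. Counted as endosomes, they could make a good probe seem incomplete. A healthy outline in transmitted light does not rule them out. With the probe channel hidden, focus through each cell and look for large stained bodies enclosing smaller vesicles. Photograph and measure only cells with few or none, record how many fail, and replace the slide once failures become common.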